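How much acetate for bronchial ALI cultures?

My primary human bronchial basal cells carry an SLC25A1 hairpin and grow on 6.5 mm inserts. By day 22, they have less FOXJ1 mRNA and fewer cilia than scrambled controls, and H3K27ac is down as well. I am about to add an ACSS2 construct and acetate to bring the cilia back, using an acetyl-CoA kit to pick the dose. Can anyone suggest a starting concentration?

Best answer: I would not expect acetate to bring them back. With citrate export impaired, airway cells given ACSS2 and acetate tend to ciliate even less. The enzyme does boost total acetyl-CoA, so your kit could steer you toward a harmful condition.

Use that transduction for SLC13A5 instead, then feed citrate. Your cells express hardly any of this uptake transporter, which is why you need both. Set up vector only, citrate only, SLC13A5 only and the combination, and make sure cellular citrate actually goes up. Repeat your day 22 cilia and FOXJ1 measurements. The combination should get you part of the way back to scrambled levels.

If you still want to try ACSS2, run it with and without acetate beside matching empty-vector wells, under both hairpins. That will show how large any loss is in your hands and whether healthy cells suffer too. Medium containing roughly 2 mM acetate may already supply all they can use.

The likely explanation is that the two routes feed different acetyl-CoA pools, although the evidence is indirect and some other cell types can use acetate to restore histone acetylation.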